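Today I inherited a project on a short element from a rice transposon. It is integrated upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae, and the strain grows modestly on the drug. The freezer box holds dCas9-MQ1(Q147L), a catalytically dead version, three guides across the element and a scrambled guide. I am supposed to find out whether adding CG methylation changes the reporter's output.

My first question is whether there is room to add methylation. In agroinfiltrated leaves, the host may methylate a reporter first, so a methyltransferase appears to do nothing and a demethylase is needed. This reporter is in budding yeast, which has no DNA methylation of its own. TET1 would have nothing to remove, so I will use MQ1 as planned.

I will introduce each guide separately, making sure one is central, and compare growth on aureobasidin A with the scrambled control across at least eight colonies each. Drug-free plates will reveal general growth defects, and dead MQ1 will reveal effects of binding.

Better growth that requires both targeting and active enzyme would mean methylation supports activity, while poorer growth would mean repression. I will check that methylation inhibitors reverse any effect and confirm the added methylation by bisulfite sequencing.

If growth stays the same, I will limit my conclusion to yeast. It lacks plant regulators, so the element could still respond in rice.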